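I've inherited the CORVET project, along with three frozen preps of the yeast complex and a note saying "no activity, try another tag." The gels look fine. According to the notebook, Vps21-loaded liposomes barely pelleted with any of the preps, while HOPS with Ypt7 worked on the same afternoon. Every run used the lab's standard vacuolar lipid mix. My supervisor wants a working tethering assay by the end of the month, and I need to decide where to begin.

Recloning can wait until I've dealt with the lipids. The HOPS result clears the centrifuge and the readout, but HOPS accepts membranes that CORVET won't. Standard vacuolar mixes carry just 1–2 mol% PI3P, and CORVET needs five to ten times that.

For a 2 µmol film, I'll use 200 nmol long-chain PI3P, giving 10 mol%, and cut dilinoleoyl PC to 752 nmol. I'll add 360 nmol each of dilinoleoyl PE and soy PI, 160 of ergosterol, 88 of dilinoleoyl PS, 40 of dilinoleoyl PA, and 20 each of diacylglycerol and fluorescent PE. Using only PC/PE as the base, or finishing our palmitoyl-oleoyl stocks, would waste the PI3P, since neither background supports tethering.

Then I'll retest each prep at 100 nM on 100 nm Vps21-loaded vesicles (0.17 mM lipid, 27 °C, 10 minutes). After 5 minutes at 2,500 × g, I'll compare supernatant depletion with no-Rab and buffer tubes.

Ten percent isn't a well-defined threshold. If the signal is marginal, I'll trade more PC for PI3P before doubting the protein.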